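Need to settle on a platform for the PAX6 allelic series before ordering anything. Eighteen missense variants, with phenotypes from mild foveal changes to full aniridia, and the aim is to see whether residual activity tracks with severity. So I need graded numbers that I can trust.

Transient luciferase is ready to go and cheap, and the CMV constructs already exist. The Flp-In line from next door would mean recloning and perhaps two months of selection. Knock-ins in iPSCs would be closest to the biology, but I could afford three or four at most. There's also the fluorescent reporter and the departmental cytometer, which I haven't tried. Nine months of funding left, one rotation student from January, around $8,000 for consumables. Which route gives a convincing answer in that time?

I'd use transient luciferase for all eighteen. It gives graded numbers and leaves time to replicate. The main risk is that CMV overexpression hides mild defects, because the response can plateau by 24 hours and let weaker variants catch up. So I'd first titrate wild type and one mild variant, roughly 1 to 50 ng per well in 96-well HEK293T cultures, reading at about 9 and 24 hours. The window depends on the cells and reporter, so I'd choose a time and two doses where both clearly exceed empty vector and still rise with more DNA.

I'll need two reporters, such as the CD19-2 paired-domain site and the SIMO enhancer, because variants can affect targets differently. Each plate gets wild type, empty vector, a known null and a benign variant. I'd run triplicates on four separate days with two independent DNA preps, check that PAX6 doesn't shift the Renilla control, and blot at the same time and doses to distinguish low protein from low activity. Severity rankings should be fixed before I see any data.

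That should take about four months and $4,000, with the student repeating it blinded. The remainder can go on DNA-binding assays for five or six informative variants, leaving two months to write.

Flp-In becomes worthwhile for a subset if the rankings change with DNA dose even below saturation, which I should know by month two. Cytometry is better if transfection variability dominates, since a linked fluorescent marker would let me compare cells at matched expression. Three or four iPSC knock-ins can't establish a correlation, so they belong in the next grant.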